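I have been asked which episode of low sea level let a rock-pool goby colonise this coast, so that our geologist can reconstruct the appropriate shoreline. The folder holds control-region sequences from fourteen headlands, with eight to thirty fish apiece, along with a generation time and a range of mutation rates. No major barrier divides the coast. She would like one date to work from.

Normally I would run Arlequin's spatial expansion model and convert τ wherever the fit passed. But that model has room for just one nonzero mismatch peak. Faced with two, it can follow the larger and pass anyway, and I could hand her a date that is several times too young for the first spread.

I'll still fit every polymorphic headland with ten or more fish, but I'll overlay observed and expected curves to see what each fit leaves out. Since a headland can lose a peak by chance, I'll also pool the coast, differentiated or not. Structure alone can create pooled peaks, so I need to find them within headlands too.

One consistent nonzero peak and an acceptable fit would let me use τ with its bootstrap interval. Two recurring peaks, or two groups of τ values, would rule out averaging, which might select a shoreline from a time when nothing happened.

In that case I need simulations of both one and two expansions. SPLATCHE should serve, possibly with modification. For two, I'll fill a grid, then seed an empty one with about 50 founders from it. I'll begin with 50 × 50 demes, carrying capacity 50, migration 0.1 and growth 0.2, adjust for gobies, take the times from the peaks and copy our sample sizes. Then I'll compare our curves with the mean and 95% envelope of 1,000 replicates, and see whether single replicates vary as the headlands do. I won't demand significant Tajima's D or Fu's Fs, because double expansions can leave both unremarkable.

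Each supported peak gets years = mode × g/(2μL), with g the generation time in years, μ the rate per site per generation and L the sequence length. She needs ranges across headlands and rates, since a tenfold slower rate means tenfold older dates.

The evidence behind this two-event reading is thin, and secondary contact or old subdivision could mimic it. I'll map haplotype clusters and request nuclear markers before she commits to a shoreline.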